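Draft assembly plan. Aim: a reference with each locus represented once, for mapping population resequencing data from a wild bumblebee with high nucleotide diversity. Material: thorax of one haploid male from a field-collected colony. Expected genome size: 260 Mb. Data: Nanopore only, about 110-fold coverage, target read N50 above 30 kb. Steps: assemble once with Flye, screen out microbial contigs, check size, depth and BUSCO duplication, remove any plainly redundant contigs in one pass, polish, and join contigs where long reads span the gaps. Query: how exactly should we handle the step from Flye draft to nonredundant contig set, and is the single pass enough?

Redundant contigs in a diverse species usually arise because the two haplotypes of a diploid individual assemble separately. Repeated purging was devised for that situation. A haploid male carries one haplotype, so high population diversity creates no alternative alleles within this sample. Thoracic muscle may contain polyploid nuclei, but these hold copies of the same genome.

Bumblebees can produce diploid males when the sex locus is homozygous, which deserves a thought for a field colony. It is uncommon in a diverse population, however, and the planned checks should expose it through an inflated assembly, duplicated BUSCOs and contigs near half the main depth. Microbial sequence is already screened, and 110-fold coverage with long reads should resolve most ordinary repeats. The more realistic danger is excessive purging, since similar contigs in a haploid assembly often represent true paralogues or repeats.

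After running Flye without retaining alternative haplotypes and removing contaminants, map the reads back and find the main depth peak. Expect a total near 260 Mb, a single peak and BUSCO duplication around one percent or less, although satellite content may shift the size. Then align the contigs against each other. Remove a smaller contig only when nearly its whole length matches a larger one at very high identity and the reads do not support a separate copy, as shown by divided depth and no distinct flanking sequence. Keep similar copies that each have full depth and their own flanks. Polish, make the read-supported joins, and repeat the planned checks on the final sequence.

One conservative pass is very likely to be enough, and it may remove almost nothing. The plan can go ahead as drafted.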